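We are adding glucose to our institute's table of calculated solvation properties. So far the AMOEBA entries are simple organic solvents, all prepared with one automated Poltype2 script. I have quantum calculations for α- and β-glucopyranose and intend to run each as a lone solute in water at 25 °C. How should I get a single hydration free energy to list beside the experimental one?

AMOEBA hydration values are built from gas-phase multipoles, usually after the hydroxyl oxygen quadrupoles have been trimmed to 60–70% to suit small alcohols. Your script may do this silently. Trimming weakens each hydroxyl's hydrogen bonds, so glucose comes out some 4–6 kcal/mol above the commonly listed −25.5 kcal/mol.

Make glucose an exception, with oxygen quadrupoles at full strength and no extra hydrogen scaling. Verify this against the untouched multipoles, and undo any reduction by dividing all affected components by the factor used. Keep the scaling for your small alcohol entries.

For each anomer, calculate the free energy of turning off electrostatics in vacuum, then subtract those for turning off electrostatics and van der Waals interactions in water. List 0.36 times the α result plus 0.64 times the β result, with uncertainty from triplicate runs.

Add a footnote saying that glucose's low volatility makes the experimental entry uncertain. Warn users that these parameters sacrifice concentrated-solution dynamics, with diffusion around fivefold too slow at 4 mol/kg.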